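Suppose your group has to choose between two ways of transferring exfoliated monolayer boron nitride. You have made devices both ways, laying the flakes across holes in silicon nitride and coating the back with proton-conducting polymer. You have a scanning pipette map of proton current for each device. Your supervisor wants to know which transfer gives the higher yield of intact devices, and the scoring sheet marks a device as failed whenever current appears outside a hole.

Before you count failures, think about a ruck in a carpet. There is a passage under it, although the floor is perfectly sound. A wrinkle in your crystal is similar. Protons can cross the monolayer, enter that passage and follow it to a hole, probably through trapped water. Your scoring sheet would call that device broken, and you might abandon a transfer process simply because it leaves more wrinkles.

So how do we score fairly? First, verify the layer count, because a thick flake stays dark and could pass for the wrong reason. Check your controls as well. Bare polymer should give a far larger current, and thick boron nitride should give none.

Second, collect height and adhesion images by atomic force microscopy after coating, which itself wrinkles the crystal. You are looking for ridges a few nanometres high and tens wide. Take in the neighbouring holes, because a passage does not stop at the edge of your current map.

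Third, measure the blank on flat support, well clear of wrinkles and rims.

Fourth, keep only the settled current, say the last fifth of a half-second landing, and use the current between the pipette's barrels to check that active and quiet spots wet equally.

Fifth, and this matters most, put the current map on top of the height map. Does the active line, broadened to the size of your droplet, follow a ridge to a hole? Then it is no reason to fail the device. Does it lack any connection? Then look for damage or a leak.

Sixth, plot log-current histograms separately for flat support, supported wrinkles, and the wrinkles, rims and smooth areas over holes. Now calculate each yield as intact devices divided by devices assessed, listing unresolved cases separately.

Bear in mind that this pathway rests on very few observations. The water is an inference, and its reach is unknown, so you have to trace the connection on each device.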